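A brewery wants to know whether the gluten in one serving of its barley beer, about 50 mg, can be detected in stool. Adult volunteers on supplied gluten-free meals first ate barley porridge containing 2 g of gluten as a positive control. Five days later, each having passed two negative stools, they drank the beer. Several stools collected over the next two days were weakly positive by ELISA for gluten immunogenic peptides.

**1. Do the two negative stools show that the porridge had cleared?**

No. Excretion after gram doses is intermittent, and peptides can return after several negative days, a week or more after ingestion. Late concentrations resemble those from a fresh small dose, so a weak signal does not implicate the beer.

**2. How should the positives be reported?**

Time each from both doses. Provisional windows are 0.5–3 days for 50 mg and 0.5 to at least 8 days for 2 g. These stools fall within both, so record "indeterminate, possible carryover". Give the detection rate with them counted as detected, then as undetected. Because everyone's windows overlap, state that this design cannot isolate the beer.

**3. What should a repeat change?**

Serve the beer first and the porridge about four days later. Beforehand, require more than a week without gluten as well as negative stools. Two weeks is cautious but untested. The windows rest on limited evidence from capsules, so check them by giving some volunteers only porridge and sampling every stool.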